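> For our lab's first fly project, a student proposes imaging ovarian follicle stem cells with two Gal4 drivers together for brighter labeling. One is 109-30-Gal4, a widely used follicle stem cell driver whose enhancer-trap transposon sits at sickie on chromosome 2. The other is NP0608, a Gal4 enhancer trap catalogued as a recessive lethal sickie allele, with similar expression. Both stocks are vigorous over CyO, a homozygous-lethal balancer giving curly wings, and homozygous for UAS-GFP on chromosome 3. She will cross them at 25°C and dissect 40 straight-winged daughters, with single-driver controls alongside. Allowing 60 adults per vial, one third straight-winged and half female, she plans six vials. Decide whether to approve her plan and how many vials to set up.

The arithmetic holds if every expected class survives. Sixty adults per vial give ten straight-winged daughters, so six vials give about 60 against a requirement of 40. All inherit two copies of UAS-GFP, and wing shape should be easy to score at 25°C.

Doubling Gal4 could disturb follicle cells, but both stocks are vigorous, and the single-driver controls should reveal abnormal morphology. Differing expression patterns could blur cell identification, but the patterns are described as similar. Neither concern justifies changing the plan.

The remaining question is what a straight-winged daughter carries at sickie. She has 109-30 on one homolog and NP0608 on the other, leaving no uninterrupted copy. The drivers are also insertional mutations, so this cross is a complementation test. NP0608 is catalogued as lethal, and the maintenance of 109-30 over CyO suggests that its chromosome may be homozygous lethal too. Stock vigor offers no reassurance, because CyO supplies functional sickie.

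The combination could still survive if 109-30 spares the essential function, or if the lethality comes from unrelated mutations elsewhere on these chromosomes. Nothing stated establishes either escape. With two balanced insertions at one locus, failure to complement seems more likely than not, although it is far from certain. In that event, the vials would fill with healthy curly flies and yield no usable daughters, however many were set up. Partial survival would also be troublesome, since the imaged ovaries could be sickie mutants.

The plan should therefore not be approved as written. Set up two vials as a viability test, scoring wings through the end of eclosion so that delayed flies are included. About 40 of 120 adults should be straight-winged if the insertions complement, making absence or severe depletion unmistakable. If healthy straight-winged flies approach one third, proceed with the six vials. Otherwise, abandon the combination and image 109-30 alone, using anti-GFP staining for brightness. For now, the approved number is two vials.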